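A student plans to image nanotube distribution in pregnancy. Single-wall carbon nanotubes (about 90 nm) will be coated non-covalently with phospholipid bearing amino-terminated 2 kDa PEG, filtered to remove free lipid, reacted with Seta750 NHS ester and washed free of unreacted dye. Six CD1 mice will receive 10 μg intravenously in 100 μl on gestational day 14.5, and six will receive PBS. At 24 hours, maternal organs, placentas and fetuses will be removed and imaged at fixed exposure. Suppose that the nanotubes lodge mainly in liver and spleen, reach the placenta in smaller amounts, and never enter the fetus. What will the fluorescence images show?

The images will show bright liver and spleen, a weaker signal in the placentas, and fetuses that look essentially the same as those from PBS-treated mothers. Control tissues will show only faint autofluorescence.

The NHS ester forms a stable amide bond with the amine at the end of the PEG, so the dye travels with the coating. Free lipid and unreacted dye have both been removed, which means nearly all the injected fluorescence starts out on nanotubes. Liver and spleen will be brightest because their macrophages collect most of the particles, and the placentas will be dimmer because they receive less.

Since the coating is non-covalent, it is reasonable to ask whether it could come off and light up tissues that contain no nanotubes. To change this pattern, a large share would have to detach within 24 hours, or the detached material would have to cross the placenta efficiently. Neither is likely. The two long lipid tails adsorb strongly to the nanotube wall, making this coating much more persistent than a small detergent. Any that does detach is still a dye attached to a PEG-lipid of roughly 3 to 4 kDa. It will tend to associate with albumin and lipoproteins and be cleared by the mother, with little passing into the fetus. A little shedding might add faint signal in the kidneys or other maternal tissues, but it would not reverse the ranking.

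Near-infrared imaging also suits this comparison. Tissue autofluorescence is low at these wavelengths, and the light penetrates an excised day 15.5 fetus well enough to reveal substantial accumulation. With exposure fixed and the PBS group defining background, the student should see fluorescence reach the placenta and stop there.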